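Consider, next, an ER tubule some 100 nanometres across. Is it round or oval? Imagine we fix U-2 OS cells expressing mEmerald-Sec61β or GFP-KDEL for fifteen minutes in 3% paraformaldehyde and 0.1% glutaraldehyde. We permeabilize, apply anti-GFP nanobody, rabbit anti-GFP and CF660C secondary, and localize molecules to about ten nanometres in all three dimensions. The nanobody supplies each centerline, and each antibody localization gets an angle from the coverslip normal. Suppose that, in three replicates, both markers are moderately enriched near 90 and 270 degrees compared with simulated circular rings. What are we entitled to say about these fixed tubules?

We notice first that two antibodies stand between GFP and the dye, displacing it by roughly 10 to 20 nanometres, a fair fraction of a 50-nanometre radius. Could that make a round tubule look oval? To do so, the displacement would have to favour particular directions relative to the coverslip. But these flexible antibodies bind in many orientations, so around a circular tubule they produce a thicker ring that is still circular. Around an oval one, they tend to soften the angular contrast. Our localization error, being similar in all directions, does the same. We also see the pattern with both a membrane marker and a luminal one, which argues against Sec61β simply gathering along the flanks.

We may therefore read the excess at 90 and 270 degrees as shape. On average, these fixed tubules are moderately oval, wider parallel to the coverslip than they are tall. The size of the labels limits how exactly we can state the two diameters, but leaves the direction of flattening clear.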